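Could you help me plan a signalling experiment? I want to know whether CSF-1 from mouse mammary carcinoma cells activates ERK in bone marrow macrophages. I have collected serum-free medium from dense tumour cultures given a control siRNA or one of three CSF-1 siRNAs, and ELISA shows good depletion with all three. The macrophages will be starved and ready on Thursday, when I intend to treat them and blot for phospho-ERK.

The usual approach is to transfer medium undiluted, but leftover CSF-1 and other secreted factors may saturate ERK activation, making a good knockdown look ineffective.

Use Thursday to test control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further if the signal holds. Choose a strength giving a response just below the plateau and well above baseline. Neat medium is fine if it is already submaximal. Then compare control and knockdown media at that fixed strength in independent replicates. A drop supports a contribution at that dose, so report the dilution and any undiluted result.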